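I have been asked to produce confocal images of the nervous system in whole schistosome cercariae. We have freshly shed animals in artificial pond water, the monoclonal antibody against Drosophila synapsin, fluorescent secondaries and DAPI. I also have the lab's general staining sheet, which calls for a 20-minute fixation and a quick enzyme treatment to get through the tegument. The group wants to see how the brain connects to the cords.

My first decision is how to permeabilize, and it matters most. The tegument makes Proteinase K tempting, but it impairs synapsin staining, probably by digesting the epitope. I could let the antibody in and leave it little to bind. I will omit the enzyme and fix for longer.

1. I will mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, giving 4%, and fix for 2 hours.
2. I will rinse in PBSTx (PBS with 0.3% Triton X-100), collecting animals by settling or a spin of a few seconds.
3. I will permeabilize for 20 minutes in 1% SDS in PBS. Room temperature seems sensible, since cold SDS precipitates.
4. After another PBSTx rinse, I will block for about 2 hours in PBSTx with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. I will apply primary overnight at 4 °C, wash for over 2 hours, and apply fluorescent secondary at 1:400–1:500 overnight at 4 °C. Then I will wash, counterstain and mount.

I am looking for a cephalic neuropil surrounded by nuclei, longitudinal cords and commissures in the head, and two cords in the tail.

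If these are faint, I must resist digesting. Even five minutes at 2 µg/mL often erases neural tubulin labeling while flame cells stay bright, so dim nerves need not mean poor access. I would instead try peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, a 2-hour wash, and fluorescein tyramide at 1:50, which reportedly improves signal-to-noise.

The evidence is qualitative, and I do not know how much the longer fixation and SDS each contribute, so I will keep both. If we switch antibodies, I will compare digested and undigested aliquots structure by structure.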